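Whatever I introduce to study living tissue may also act on it. Today's reading supplied an example. Slow calcium indicators, strongly expressed in the mouse dentate gyrus, make the neurons they report on more excitable, possibly through calcium buffering. Seizures can follow, and their very sensitivity makes these indicators the tempting choice.

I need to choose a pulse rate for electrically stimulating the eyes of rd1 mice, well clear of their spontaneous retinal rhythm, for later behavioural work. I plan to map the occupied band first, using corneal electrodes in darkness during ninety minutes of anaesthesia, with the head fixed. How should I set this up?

I too would be calling activity spontaneous while exposing its source to a foreign agent, whose influence would enter every trace. My indicator is the anaesthetic, and the tempting option is long-lasting urethane. With it, 12 Hz could look vacant, and I might put my pulses right on the rhythm.

I couldn't deduce that from the imaging case. It is an unexplained finding, on thin evidence, that urethane confines the rd1 peak to a band about 1 Hz wide at 7–8 Hz. Ketamine/xylazine gives a peak about 5 Hz wide at 10–15 Hz, agreeing in frequency with isolated retina.

I'll use ketamine at 87.5 mg/kg and xylazine at 10 mg/kg intraperitoneally, topping up with 10% ketamine doses within the hour. I'll exclude diazepam, which nearly abolishes the rhythm. Then I'll choose a rate outside every animal's band, and recheck it in awake mice.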